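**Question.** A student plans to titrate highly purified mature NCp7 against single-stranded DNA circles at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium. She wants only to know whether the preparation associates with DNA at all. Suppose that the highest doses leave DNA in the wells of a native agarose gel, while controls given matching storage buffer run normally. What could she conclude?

**Model answer.** Reading binding from the hold-up of a long, pliable strand can mislead, since a protein that folds the strand tightly may hasten it instead. Near saturation, NCp7 does so to dilute circles, and some of her intermediate lanes may well contain complexes running ahead of free DNA.

Overlooking them, however, could only hide binding, and her result is positive. The well signal suggests aggregates, and the controls show that their formation depends on the protein. Retention would be a poor measure of affinity or saturation, but she is asking for neither. She can conclude that the preparation associates with DNA, with no further experiment.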